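SNAP labelling is meant to tell you how much new mitochondrial protein a T cell has made. You dye the new protein, then rest the cells warm to wash out the excess. Meanwhile, though, they send labelled protein off for digestion, so cells with brisk turnover seem to have made less.

Plant scientists meet something similar when screening wheat for an introduced regulatory protein. The leaves transcribe the gene abundantly, but the blot is empty, probably because the protein is degraded there. In both settings, we ask what was made and measure what survived.

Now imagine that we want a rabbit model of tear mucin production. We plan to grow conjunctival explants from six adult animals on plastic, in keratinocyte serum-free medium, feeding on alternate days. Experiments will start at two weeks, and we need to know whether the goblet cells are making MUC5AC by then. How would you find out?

If you said to stain them, you are again measuring survivors. Short-lived products understate synthesis, and long-lived ones can advertise it after it has ceased. Mucin takes the place of the dyed protein or the wheat regulator, except that it is packed away for storage. So we risk an overestimate, and chilling cells or inhibiting breakdown won't correct it.

Human outgrowths in these conditions go on staining and releasing mucin when MUC5AC mRNA can no longer be found and hardly any full-size protein is left. Residual stores may explain that. For rabbit cells it is only a suspicion, so let's test it. Freeze fresh epithelium from each animal, then collect outgrowths without their explants on days 7 and 14. With reagents validated for rabbit, measure the transcript, the high-molecular-weight protein, and mucin in both cells and medium. Keep collection periods equal and normalise mucin to cell protein. Compare everything with the fresh sample. A productive culture should sustain all four through the second week, and one that stains without transcript should be rejected.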